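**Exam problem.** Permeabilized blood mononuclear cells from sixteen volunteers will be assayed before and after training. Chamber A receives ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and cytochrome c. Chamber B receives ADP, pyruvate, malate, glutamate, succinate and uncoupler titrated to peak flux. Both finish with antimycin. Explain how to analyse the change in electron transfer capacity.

**Specimen answer.** A rate reached by piling up substrates is a fair maximum only when none of them suppresses it. Otherwise, statistics merely summarise a biased measurement.

Among these reagents, octanoylcarnitine can lower uncoupled respiration in blood cells and make capacity look too small. Although the reason is unknown, it must at least be present in the chamber being read. Here it goes only into A, which measures coupled fatty acid oxidation. Capacity comes from B.

The ordinary analysis therefore applies, with no correction for inhibition. Subtract antimycin-resistant oxygen consumption from B's peak flux and normalise to cell number. Calculate each volunteer's change, then report the mean of the sixteen paired differences with its confidence interval.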